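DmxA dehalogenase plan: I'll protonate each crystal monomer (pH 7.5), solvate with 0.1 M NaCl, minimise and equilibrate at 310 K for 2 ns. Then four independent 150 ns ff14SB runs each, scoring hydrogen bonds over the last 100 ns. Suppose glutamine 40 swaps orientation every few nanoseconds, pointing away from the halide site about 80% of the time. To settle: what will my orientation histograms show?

My first question is whether 150 ns lets the glutamine forget its starting position. If it swaps every few nanoseconds, the 50 ns I discard covers many swaps, and the 400 ns I score per monomer contains roughly a hundred. A slower loop or tunnel motion could shift the balance, especially without the partner subunit, but it would have to be both well populated and strongly coupled to this side chain. Nothing here suggests that. It would concern me more if I were estimating how often the tunnels open.

Next I consider what the setup does besides its intended job. The salt supplies chloride, which is also a dehalogenase product and could occupy the halide site, holding the glutamine amide inward. At 0.1 M, though, I have only a few dozen chloride ions at most, and they must shed water and enter a buried pocket. To overturn an 80% outward preference, one would have to hold the residue inward for nearly 40% of my scored time. That seems unlikely with an initially empty site, and a chloride distance trace would reveal it.

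Protonation assigns hydrogens and may flip the amide, but glutamine stays neutral at pH 7.5, and rapid swapping erases that initial choice. Minimisation and the short equilibration likewise mainly set the starting point. Water competes for the amide's hydrogen bonds, as it should, and 310 K mildly speeds the exchange.

I therefore expect two populations in my histograms, with about 80% of the area pointing away from the halide site and 20% pointing towards it. Each run should visit both, with outward fractions of roughly 70 to 90%, and the pooled value for each monomer should fall within roughly five percentage points of 80%. The plan should recover the supposed behaviour as it stands.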